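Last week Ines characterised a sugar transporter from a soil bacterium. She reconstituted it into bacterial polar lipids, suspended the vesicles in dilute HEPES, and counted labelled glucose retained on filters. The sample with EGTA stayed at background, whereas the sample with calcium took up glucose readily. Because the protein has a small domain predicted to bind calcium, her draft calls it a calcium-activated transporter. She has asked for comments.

Setting EGTA against added calcium is the customary test, but here it alters the bilayer too. These lipids are anionic, and dilute HEPES offers few counter-charges. Removing divalent cations can stop uptake, apparently by destabilising vesicles, and calcium can then rescue even a protein that cannot sense it.

Ines should reconstitute again with 5 mM EGTA and about 3 mM ultrapure MgCl₂, then **keep about 1.5 mM free Mg²⁺ in both samples**, with magnesium in the washes too. For the EGTA sample, total magnesium equals free + total EGTA × free/(Kd + free), with the apparent Kd for her conditions. For the other, 5 mM EGTA needs about 6 mM CaCl₂, 1.5 mM MgCl₂ and a pH correction.

She should compare initial rates per mole of incorporated protein for the wild type, a construct lacking the predicted domain, and a folded alanine mutant of its binding site. Her description stands only if the wild type alone responds. The artefact is documented for just one carrier, which makes her own deletion control essential.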